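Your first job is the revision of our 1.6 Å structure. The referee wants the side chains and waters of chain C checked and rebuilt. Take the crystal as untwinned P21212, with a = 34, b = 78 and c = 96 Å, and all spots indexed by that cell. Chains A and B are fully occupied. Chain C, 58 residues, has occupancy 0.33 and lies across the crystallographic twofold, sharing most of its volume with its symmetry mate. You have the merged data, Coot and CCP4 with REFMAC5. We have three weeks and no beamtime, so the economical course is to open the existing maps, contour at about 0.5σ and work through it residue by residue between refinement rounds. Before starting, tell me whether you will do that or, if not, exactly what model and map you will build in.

The low contour is reasonable in itself, since 0.5σ for a chain at one-third occupancy corresponds to about 1.5σ for a full one. My concern is whose density I would be fitting. Wherever C overlaps its mate, the map shows both at equal weight. I could put a side chain into the mate's backbone, or a water into its carbonyl, and get a good local fit with hardly any change in R factors. No contour level separates them.

Could a different crystal description remove the overlap? You have excluded twinning, and no unindexed spots suggest a larger cell. Refining in a lower space group would add parameters without information, because the merged data already have the twofold imposed. The occupancy is also physically sensible, with two mutually exclusive orientations totalling 0.66 and the remaining sites presumably holding solvent. So I would keep P21212 for refinement.

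What I can change is the map I interpret. Subtracting the mate's calculated density should leave something much closer to one copy of C. Its main chain ought to be reliable enough to make that useful, although errors in its side chains will leave residual features, and the subtraction could simply hand my own model back to me. That calls for a comparison in which the atoms under examination have contributed to neither copy.

So I won't build in the existing maps. I'll remove C's waters and doubtful side chains, refine A, B and the trimmed C at 0.33 in REFMAC5, and calculate the 2mFo−DFc map. I'll then generate the mate alone in P1, calculate its density at 0.33 with the same scale, grid and resolution, and subtract it. I'll build one copy of C in that map in Coot, returning to P21212 with the original free set and regenerating the subtraction each round. Before trusting it, I'll omit a few convincing side chains in the overlap too, and check that they return more clearly than in the ordinary map. Side chains and waters that could equally belong to either copy will stay unmodelled, with that explained to the referee. I'm fairly confident this is the better map, but much less sure that many waters will prove defensible.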